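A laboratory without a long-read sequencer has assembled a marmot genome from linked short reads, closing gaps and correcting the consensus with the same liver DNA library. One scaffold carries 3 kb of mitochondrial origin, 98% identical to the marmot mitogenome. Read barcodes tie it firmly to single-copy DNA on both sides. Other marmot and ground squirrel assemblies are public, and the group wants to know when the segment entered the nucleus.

Compare the segment's mitochondrial identity at the same locus in independent assemblies before calculating any age. The barcodes establish its location, but gap filling and correction may have supplied its interior from abundant mitochondrial reads. An insertion that is really 90% identical can then read 98% and appear about five times too young. This mechanism is inferred, and most loci are unaffected, so test the individual case.

1. Find the locus by its flanks in other marmots and their relatives. Score absence only where the flanks join directly.

2. Align every copy to one mitogenome, written twice end to end to allow for circularity. Identities should be nearly equal. Distrust a copy several points above the others.

3. If copies disagree, or no others exist, sequence amplicons anchored in the flanks. Without corroboration, report the identity as unverified and the insertion as possibly much older than it looks.

4. Bracket the age using several genomes, since introgression and misassembly can mislead. Sharing places the insertion before a species split, and an empty site suggests it came afterwards.

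5. Date corroborated alignments longer than 150 bp, omitting the control region. For insertions under about 10 million years and above 80% identity, reconstruct the clade's ancestral mitogenome, of age T. Among sites where ancestral and modern bases differ, find the fraction f at which the insertion has the modern base. The age is (1 − f) × T. For older insertions, use K/(Vmt + Vnuc), where K is the Kimura distance to mtDNA and Vnuc is about 2.2 × 10⁻⁹ per site per year in mammals. Obtain Vmt for that segment by averaging distance divided by twice the divergence time over species pairs.

6. Compare the result with the bracket and the insertion's position in a mitochondrial tree. Estimates often miss their brackets, so give a range.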